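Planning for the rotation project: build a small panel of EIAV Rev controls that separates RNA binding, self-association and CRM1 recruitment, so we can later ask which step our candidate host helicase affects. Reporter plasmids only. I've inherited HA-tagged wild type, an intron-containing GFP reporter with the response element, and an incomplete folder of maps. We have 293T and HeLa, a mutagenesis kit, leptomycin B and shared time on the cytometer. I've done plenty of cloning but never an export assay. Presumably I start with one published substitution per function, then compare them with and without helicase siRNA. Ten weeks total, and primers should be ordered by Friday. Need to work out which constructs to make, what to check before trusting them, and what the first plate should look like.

I'll make mutants for all three functions, but validate them before adding siRNA. A dead mutant can't get any worse, so these will be reference controls, and placing the helicase at a step will probably need partial mutants or interaction assays.

Before Friday, I'll get both inherited plasmids fully sequenced, confirm that the response element is EIAV's, and match my Rev numbering to the papers. For RNA binding, I'll use a published substitution in the central basic motif, since the C-terminal one also drives nuclear import. For CRM1 recruitment, I'll use published alanine substitutions in the atypical export signal. For self-association, I'll order primers for two candidates in the predicted coiled coil: the milder, normally localized E109K, and L95D with a C-terminal SV40 nuclear localization signal. Plain L95D also loses nuclear localization, so it wouldn't isolate one step, and the added signal partly corrects that.

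Each mutant needs sequencing, an HA western and HA staining in HeLa to check that it reaches the nucleus. The export mutant should be nuclear, resembling wild type after about three hours of 10 nM leptomycin B. The other labels stay provisional until I've tested reporter RNA pulldown and co-immunoprecipitation with differently tagged Rev in RNase-treated lysate. Shorter transcripts tend to tolerate poor self-association, so if both candidates stay active, I'll try lengthening the unspliced reporter to about 5 kb, keeping its protein product and response element unchanged.

My first plate can run during cloning. It will be 24 wells of 293T, with triplicates of 0, 2, 10, 30 and 100 ng wild type, each with 200 ng reporter and 50 ng of a borrowed mCherry plasmid, filled to 500 ng with empty vector. Three more wells cover untransfected and single-color controls, and six cover 30 ng Rev with vehicle or 5 nM leptomycin B, added six hours after transfection. I'll read median GFP in live, mCherry-positive cells at 24 hours, hoping for roughly tenfold induction. If it's weak, I'll try 48 hours without drug.

Weeks one to three go to cloning and titration, four to six to validating mutants at an unsaturated dose, and the rest to knockdown. That needs two separate siRNAs and a nontargeting control, given 48 hours before the plasmids, plus intronless GFP to catch general expression effects.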